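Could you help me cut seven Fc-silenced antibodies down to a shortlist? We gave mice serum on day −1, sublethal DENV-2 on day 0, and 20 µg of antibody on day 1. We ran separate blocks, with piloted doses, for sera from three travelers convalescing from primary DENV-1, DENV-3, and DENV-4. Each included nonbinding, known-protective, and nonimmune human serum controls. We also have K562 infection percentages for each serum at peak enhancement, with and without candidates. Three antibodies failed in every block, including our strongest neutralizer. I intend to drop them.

Your plan is sound. Failures in this model are suspect when the enhancing serum comes from mice, because a candidate that cannot overcome mouse antibodies may still overcome human ones. Your sera came from three travelers with suitable infection histories, so that concern does not apply. Analyze the experiment as it stands.

1. Verify the controls in each block. Animals given nonimmune serum or the protective antibody should have lived, and enhanced animals given the nonbinder should have reached humane endpoints. Repeat a block if that pattern broke down.
2. Draw Kaplan–Meier curves for each traveler's serum, counting humane euthanasia as an event. Show the number of animals in every group.
3. Compare each candidate with the nonbinding control using a log-rank test stratified by donor, allowing for the seven comparisons. Look at survival proportions and their intervals too, since a nonsignificant result in a small group does not itself demonstrate failure.
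4. Use your K562 readings as a cross-check. At 1,000 ng/mL, divide the infected percentage with candidate by the infected percentage with that serum alone. Protective antibodies should tend to fall below about 0.5. That boundary has little evidence behind it, so adjust it if it contradicts survival.
5. Drop the three consistent failures. Your best neutralizer deserves no exemption, because potency against virus alone is an unreliable guide to treating enhanced disease when antibodies bind different epitopes.
6. Order the remaining four by how fully and consistently they protected across donors. Where they are indistinguishable, let expression yield and stability decide.

You need no additional serum experiment to make this cut. In the report, describe the shortlist as protective in a passive-transfer mouse model. That system most closely resembles infants carrying maternal antibodies, may not reflect a second infection, and has not been validated against outcomes in patients.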